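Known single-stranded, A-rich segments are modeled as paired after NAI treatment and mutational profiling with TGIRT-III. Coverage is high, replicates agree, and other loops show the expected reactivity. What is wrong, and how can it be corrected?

Most likely those As have falsely low reactivities, which the folding program rewards as pairing. With NAI and TGIRT-III, A can respond least, although it is strong in other SHAPE protocols. This may vary with conditions, so compare treated minus control mutation rates by base at accessible, unpaired rRNA positions. If A is weak there too, suspect the assay. Also check:

- Uninterrupted A runs are underreported. Reverse transcriptases can bypass adducts there without a usable signature, and deletions cannot be placed uniquely. If signal sits at one end, check how ambiguous deletions are handled, and mask the run.
- Primer sites carry no signal. If the segment lies under a primer and both samples have almost no mutations, mask it and move the primer outward.
- The As may really be constrained by stacking, tertiary contacts or protein. Reactivity that returns in deproteinized RNA points to protein, while a return without magnesium suggests tertiary structure.

If weak As still distinguish paired from unpaired positions, try normalizing each base separately. Otherwise rescaling amplifies noise, so set them to -999 (no data), renormalize and refold. Keep either correction only if it improves agreement with a known structure. Where you have independent evidence, force positions to be unpaired, even reactive ones, since SHAPE restraints are only soft penalties.

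For a new measurement, try leftover RNA with SuperScript II in manganese, the better-established readout for SHAPE adducts. DMS with TGIRT-III tests the pairing face of A directly, although long A runs can mislead with either method.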